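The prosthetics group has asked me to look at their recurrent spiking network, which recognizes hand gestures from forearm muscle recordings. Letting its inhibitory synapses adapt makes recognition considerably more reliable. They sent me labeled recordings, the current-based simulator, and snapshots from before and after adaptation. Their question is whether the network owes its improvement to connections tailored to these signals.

I should build a random, unadapted network with the adapted one's excitation/inhibition balance and see how much performance it recovers. It might recover almost all of it. Merely mixing up the adapted weights would be ambiguous, since cells receiving strong muscle input could lose their compensating inhibition and disrupt the whole circuit.

With current synapses, my balance measure is average inhibitory charge per spike divided by its excitatory counterpart. I'll take a new draw from the pre-adaptation distribution and scale its inhibitory weights by the factor by which that ratio changed. The recordings stay the same, and adaptation stays off. Firing rates, interval variability, correlations and principal component spectra will tell me whether the factor needs refining to reproduce the adapted regime.

Then I'll fit one classifier per frozen network and score reserved recordings across seeds. Dividing the adapted network's lead over my control by its lead over the original gives the fraction left unexplained by balance.

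I can't promise that fraction will vanish. Evidence beyond simple classification is lacking, so I'll also try gestures distinguished by movement order.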